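When an experiment lights up, how do you know what lit it?

Biochemists often attach a dye to one chosen cysteine on a protein. Given a long incubation, the dye also reacts with amines elsewhere, even when the cysteine is blocked. The protein glows, and may even respond in a binding assay, with its label in the wrong places.

Plant biologists detect splicing of an RNA called bZIP60 by copying it and looking for a shorter product. But copying unspliced material also gives a faint signal at that size, probably because the template folds into hairpins. In both cases, the method makes something unintended that resembles success.

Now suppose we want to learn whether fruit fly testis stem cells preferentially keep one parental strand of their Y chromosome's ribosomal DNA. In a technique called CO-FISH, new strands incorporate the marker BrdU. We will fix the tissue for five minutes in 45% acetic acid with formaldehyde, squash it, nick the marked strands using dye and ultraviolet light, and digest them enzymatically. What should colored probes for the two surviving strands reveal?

We hope for one color per daughter cell at that locus. Yet a probe binds any matching exposed strand, however it became exposed. Strong acid probably makes nicks of its own, allowing the enzyme to remove old DNA as well as new. Like the misplaced dye and the short copy, the resulting glow looks authentic. Daughters could show both colors, blurring a real preference.

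The plant biologists can subtract their background, but subtraction cannot say which spot in a cell is false. Because even a brief bath in 45% acid can yield signal without BrdU, the fixative itself must change. Use 13% acetic acid with 4% formaldehyde for four to five minutes. Then put testes that never received BrdU through the whole procedure, and score inheritance only if they stay dark.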